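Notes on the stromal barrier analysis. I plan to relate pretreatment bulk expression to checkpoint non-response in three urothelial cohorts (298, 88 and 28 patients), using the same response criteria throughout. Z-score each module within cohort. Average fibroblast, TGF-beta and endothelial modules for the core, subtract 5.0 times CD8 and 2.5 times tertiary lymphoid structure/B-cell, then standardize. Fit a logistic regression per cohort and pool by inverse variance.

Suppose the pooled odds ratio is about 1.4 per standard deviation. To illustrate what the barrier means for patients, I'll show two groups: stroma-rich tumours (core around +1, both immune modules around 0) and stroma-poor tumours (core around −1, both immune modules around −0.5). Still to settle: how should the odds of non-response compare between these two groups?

The step to examine is the subtraction, because it does more than adjust stroma for immunity. Z-scoring gives each module a standard deviation of 1, and averaging leaves the core at 1 or less. Weights of 5.0 and 2.5 then make the immune terms dominate. Assuming those two modules correlate at about 0.5, the raw score has a standard deviation of roughly 6.7, with the core's own variance contributing about 2% of the total. The final standardization hides this imbalance without changing it.

Could the pooled association be an accident of those weights? Moderate changes would rank patients almost identically, so it is unlikely to vanish or reverse. It would, however, mainly show that immune-poor tumours respond less often.

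Your stroma-rich group scores +1, while the stroma-poor group scores −1 + 2.5 + 1.25 = +2.75. Its mild immune deficit outweighs the entire stromal difference. The immune weights would have to sum to less than 4, against your 7.5, to give the order you intend.

The model therefore gives the stroma-poor group slightly higher odds of non-response. The gap of 1.75 is roughly 0.26 standard deviations, and 1.4 raised to that power is about 1.09, varying a little by cohort. That follows from the score's construction and is no evidence that stroma protects. To illustrate a barrier, fit the core, CD8 and TLS/B-cell modules as separate predictors, pool the core coefficient, and compare stroma-rich with stroma-poor tumours at equal immune values.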